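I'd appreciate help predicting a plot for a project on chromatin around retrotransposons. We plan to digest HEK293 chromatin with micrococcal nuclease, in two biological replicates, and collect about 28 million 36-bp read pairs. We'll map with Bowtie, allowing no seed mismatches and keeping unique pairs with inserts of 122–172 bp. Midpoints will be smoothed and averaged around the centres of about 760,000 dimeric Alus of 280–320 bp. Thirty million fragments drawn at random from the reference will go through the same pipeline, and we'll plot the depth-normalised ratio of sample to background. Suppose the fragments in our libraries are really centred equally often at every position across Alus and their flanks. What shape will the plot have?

The plot should be essentially flat at a ratio of about 1, across both Alu monomers and out into the flanks, with only small fluctuations.

The thing to think through is unique mapping. Alu copies are similar, and with 36-bp reads some fragments cannot be assigned to one location. The loss depends on position: a pair with one read in unique flanking DNA is easier to place than a pair lying entirely within the repeat, and young copies fare worse than old, diverged ones. Your raw midpoint profile will therefore probably have dips and shoulders, which could look like nucleosome positioning if plotted alone.

For that pattern to survive in the ratio, however, the filter would have to treat sample and background differently. Your random fragments go through the same alignment, uniqueness rule and insert-size window, so they suffer the same positional losses. If only 40% of fragments centred at some position map uniquely, both profiles fall to 40% there and the factor cancels. With uniformly distributed true midpoints, nothing remains to produce a peak. Differences between real and simulated reads, such as sequencing errors, HEK293 variants and the exact spread of lengths within the window, may leave slight ripples, but they should not create a nucleosome-like pattern.

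Counting noise will also be small. As a rough estimate, 28 million midpoints over 3 billion bases gives about 0.01 per base, and stacking 760,000 Alus gives about 7,000 at each aligned position before filtering. Even if only a fifth survive in both datasets, the ratio would fluctuate by roughly 4% per position, and by less after smoothing.

Expect a nearly horizontal line in both replicates, a little noisier where mapping is poorest. Pronounced, reproducible peaks over the two monomers in your real data would indicate that fragment centres are not uniformly distributed.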